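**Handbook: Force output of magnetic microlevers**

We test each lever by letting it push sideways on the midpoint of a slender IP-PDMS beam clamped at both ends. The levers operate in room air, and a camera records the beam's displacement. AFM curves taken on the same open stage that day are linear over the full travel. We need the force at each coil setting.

1. Compare calibration and working conditions. Submerging these beams can lower stiffness roughly sixfold, with little added effect from warmth or two days' soaking. Here both take place in air, so the calibration applies.
2. Take k from the lateral midspan measurement, because it matches the lever's push.
3. Leave k unadjusted by theory, since models omitting prestress can fall three to eight times short even for wet beams.
4. Report F = kδ as usual for each displacement δ. Dividing by six would understate the output.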